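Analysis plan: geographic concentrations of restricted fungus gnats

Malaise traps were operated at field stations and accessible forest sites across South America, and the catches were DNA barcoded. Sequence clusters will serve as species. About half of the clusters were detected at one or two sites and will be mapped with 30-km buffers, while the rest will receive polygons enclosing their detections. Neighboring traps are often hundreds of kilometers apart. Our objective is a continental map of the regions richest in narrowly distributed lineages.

Weighting. Every cluster will be retained and weighted by 1/(A + c), with A its mapped area and c initially 60,000 km². A lineage caught in one trap may extend far into unsampled country, so 1/A would make the traps themselves appear as hotspots. The constant is deliberately about twenty buffer areas, because damping must reach the range sizes these lineages could really have.

Mapping. Weights will be summed in equal-area cells, with the highest-scoring tenth of land designated as centers.

Tuning. The initial constant rests on visual judgment and has not been validated against true ranges. We will therefore map c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². We will adopt the lowest value at which isolated disks around traps largely disappear while independently documented small centers remain, and identify centers sensitive to this choice.

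Residual bias. Centers will be compared with smoothed record density. A spatially cross-validated random forest will predict log rarity from density, climate, elevation and vertebrate rarity. Centers emerging only when density is set everywhere to its maximum will become trapping targets.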